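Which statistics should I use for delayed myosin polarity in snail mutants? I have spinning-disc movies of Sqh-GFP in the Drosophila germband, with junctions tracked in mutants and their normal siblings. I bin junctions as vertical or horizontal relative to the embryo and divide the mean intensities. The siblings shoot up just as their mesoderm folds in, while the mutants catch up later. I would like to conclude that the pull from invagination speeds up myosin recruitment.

Change the readout before choosing a test. The folding mesoderm can rotate bright, oblique junctions into your vertical bin, so the siblings could lead even if both genotypes recruit identically. You need a measure of each cell's polarity that ignores which way it points.

Start by lining up the movies at the onset of extension, and confirm the timing with something independent, such as the first divisions in the lateral ectoderm. Make sure GFP copy number and acquisition match. Then plot cell elongation and the orientations of cells and junctions. Your ratio is suspect wherever those curves separate.

Next, regress mean junction intensity on angle within each cell at each frame:

I(θ) = m + a·cos2θ + b·sin2θ

Here θ is zero along the head-to-tail axis. The crucial step is to get **A = √(a² + b²) for each individual cell**. If you average a and b first, poorly aligned cells cancel and you have your original problem back.

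Compare the time courses of A and dA/dt, counting each embryo once, and look at mean junctional density too. Even noise gives a positive A, particularly in dim early frames, so scramble intensities among each cell's junctions and refit to get a baseline for each genotype.

Now compare how far the bright junctions lean from vertical, using the absolute value of δ = ½·atan2(−b, −a), and plot A·cos2δ. If the delay shows in A·cos2δ but not in A, it points to alignment. If A lags too, you have a case for recruitment.

Different groups have reached different answers here, so check the vertical junctions themselves by comparing their rates of lengthening and brightening. Your hypothesis predicts that they gain density faster while stretching than unstretched mutant junctions at that stage. Merely keeping pace suggests compensation for dilution. Give confidence intervals either way, because you could miss a modest effect.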